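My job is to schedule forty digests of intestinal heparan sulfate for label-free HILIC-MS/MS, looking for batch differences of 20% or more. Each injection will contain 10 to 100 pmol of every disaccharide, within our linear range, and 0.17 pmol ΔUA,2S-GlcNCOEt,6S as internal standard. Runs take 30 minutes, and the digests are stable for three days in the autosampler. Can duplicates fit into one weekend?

Decay in the queue is the natural worry, but eighty runs take forty hours, well inside the stability window. I also see a uniform spike that closely mimics one analyte, and background from such a spike takes over when the analyte gets scarce. With this standard, ΔUA,2S-GlcNAc,6S can read high and become unmeasurable below about 0.25 pmol, probably owing to an impurity. That would mean reserving time to rework the low end.

My smallest amount, though, is 10 pmol, forty times that floor. Even if the entire spike were the analyte itself, it would add under 2%, equally to every batch. It cannot create or hide a 20% difference.

I'll book the weekend with the usual spike and calibration. Duplicates in random order, plus sixteen routine calibrant, blank and quality-control injections, come to forty-eight hours.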